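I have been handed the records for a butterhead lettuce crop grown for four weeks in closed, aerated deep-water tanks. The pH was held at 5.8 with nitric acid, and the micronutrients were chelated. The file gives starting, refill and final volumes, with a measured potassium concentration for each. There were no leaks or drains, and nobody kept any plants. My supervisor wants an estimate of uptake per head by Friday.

For most elements, what leaves a closed nutrient solution matches what the plants contain to within about 10%. Before relying on that, I should check which element I have.

Manganese would give me trouble in tanks like these. Sometimes all the depleted manganese turns up in the crop, and sometimes over half does not, even with a chelate at this pH. With no plants to analyze, I could offer only an upper bound for it.

These measurements are of potassium, though. It stays soluble in ordinary nutrient solution, is not oxidized to a solid and does not escape into the air. No liquid was drained or leaked, so the usual subtraction is appropriate.

For each tank, I will multiply the starting concentration by the starting volume, add concentration × volume for every refill, and subtract final concentration × final volume. Nitric acid contributes no potassium. Dividing by the number of heads gives the figure for Friday, which I will report as potassium uptake estimated from solution depletion.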